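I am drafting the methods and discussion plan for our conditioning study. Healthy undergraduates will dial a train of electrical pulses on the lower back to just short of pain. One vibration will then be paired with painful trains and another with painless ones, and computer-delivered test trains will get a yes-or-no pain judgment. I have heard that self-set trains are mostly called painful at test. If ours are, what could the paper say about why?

I can describe the effect plainly. In this arrangement, about three quarters of test trials get called painful, even with a five-pulse calibration train cut to three and recalibration between blocks.

I cannot write that losing control caused it. Pulses may hurt less when people control and anticipate them. But the test context might raise ratings whoever set the current, through sensitization, learning that spreads to both cues, or changing use of the scale. My two phases differ in control, predictability, task, cues and surrounding trials all at once, so they cannot separate these accounts. I will offer both as possibilities.

The practical job is the same under either. I will pilot the final train, delivered by computer among the conditioning trials, aiming for about 50% painful reports across cues and checking after each recalibration. If the rate is far higher, my first attempt will be two pulses or a lower calibration target, followed by another pilot to see whether it helped. The paper will report that rate and measure conditioning as each person's difference between cues.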